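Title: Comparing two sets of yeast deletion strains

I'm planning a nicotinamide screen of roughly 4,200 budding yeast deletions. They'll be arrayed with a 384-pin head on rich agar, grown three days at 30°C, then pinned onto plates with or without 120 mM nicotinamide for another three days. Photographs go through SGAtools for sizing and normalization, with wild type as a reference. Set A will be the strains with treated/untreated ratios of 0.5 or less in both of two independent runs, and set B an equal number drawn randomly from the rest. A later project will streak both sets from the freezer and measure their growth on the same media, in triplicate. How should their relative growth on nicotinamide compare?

The main question is whether set A will be selected for real sensitivity or for bad luck in pinning and scoring. Among 4,200 strains, some will receive a poor inoculum or be sized wrongly. For noise to erase the difference between your sets, though, it would have to account for most of the hits, and each must show a halving in two independent runs. As a rough illustration, if 2% of unaffected strains crossed the threshold by chance in each run, only about two would do so twice. Even at 5%, you would expect about ten. Position effects can recur if the layout is unchanged, but SGAtools corrects much of that. Meanwhile, 120 mM nicotinamide is a strong treatment that inhibits sirtuins and should expose real weaknesses in many strains, including DNA repair and chromosome maintenance mutants.

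Selecting extreme values will still exaggerate some effects, so borderline hits may come back above 0.5. That should narrow the gap modestly, since strains that passed twice will mostly have substantial underlying defects.

The change from pinning to streaking could also shift the numbers, because isolated cells face the drug without the head start of a dense inoculum. However, the strains, medium and dose are the same, and sparse inocula generally reveal sensitivity at least as well. Comparing each strain with its own untreated growth also keeps ordinary slow growth from being mistaken for a drug response.

Set A should therefore grow clearly worse on nicotinamide, relative to untreated growth, than set B. Expect most A strains to retest as sensitive, with a few false positives and somewhat less extreme ratios if measured on a comparable scale. Set B should cluster near the wild-type response, with a few moderately sensitive strains that missed the cutoff. Wild type may itself slow at this dose, so B's raw ratios need not be near one.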